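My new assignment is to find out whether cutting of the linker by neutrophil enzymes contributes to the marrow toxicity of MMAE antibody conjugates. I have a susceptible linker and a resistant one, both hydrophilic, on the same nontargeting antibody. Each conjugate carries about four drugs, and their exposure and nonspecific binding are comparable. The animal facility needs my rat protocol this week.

I need to book a month. First-week toxicity apparently reflects hydrophobicity, whereas harm from cleavage emerges gradually, so one injection could make these linkers look falsely alike.

I will schedule four weekly intravenous doses of 10 mg/kg from day 1, alongside vehicle controls. My verdict will rest on neutrophils and reticulocytes on day 22, before dosing, and day 29, backed by marrow sections. Unremarkable day 8 counts will mean carrying on at the same dose. Nobody has established how few doses suffice, so any savings must come from omitting interim necropsies.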